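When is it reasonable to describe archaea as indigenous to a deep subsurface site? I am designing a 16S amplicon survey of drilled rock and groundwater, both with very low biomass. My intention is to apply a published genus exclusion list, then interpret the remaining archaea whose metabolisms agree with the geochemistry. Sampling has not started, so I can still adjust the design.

Best answer: It becomes reasonable once you have compared them with your own controls, amplified in a way that detects archaea. In this kind of survey, extraction blanks contain archaeal sequences, methanogens included. Thus the very organisms that suit your geochemistry can also appear in a tube that received no sample.

The list only tests whether a name is on it. If those archaea come from the laboratory, a list assembled around bacteria could easily miss them, but an unlisted taxon gets through whatever route it took. It also gains prominence, because deleting a third of the reads increases every remaining proportion by half.

Here is what to do.

1. Set up a few extraction blanks and no-template reactions with exactly the reagent lots your samples will use. Borrowed control data will not serve, since different projects find different organisms in their blanks.

2. Amplify blanks and samples with the same archaea-detecting primers. Either archaeal primers or a V4V5 pair designed for both domains will reveal archaea in controls. These first two steps are the essential ones.

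3. As you have yet to sample, try covering each stage of collection too, with field blanks, drilling fluid and any service water. That may help sort introduced archaea from inhabitants, though the separation might not be clean.

4. Sequence all the controls. An empty gel lane can still produce reads.

5. Before filtering, make a table of exact sequence variants with counts for every sample and control. Genus totals can merge a variant from the blanks with a different one from the rock. Single-nucleotide matching is serviceable for bacteria, as is SourceTracker with controls as sources, without that making either demonstrably better than a list.

Where a variant is about as well represented in blanks, or suitable controls are missing, write that its origin is unresolved, however attractive the geochemical story. Reserve "probably indigenous" for variants found repeatedly in samples and in none of your laboratory or field controls.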